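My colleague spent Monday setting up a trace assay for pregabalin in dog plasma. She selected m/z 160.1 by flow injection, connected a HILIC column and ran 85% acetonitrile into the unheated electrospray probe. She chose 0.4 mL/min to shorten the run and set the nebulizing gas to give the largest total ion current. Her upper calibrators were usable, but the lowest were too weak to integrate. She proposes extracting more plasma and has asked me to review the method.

Before using more plasma, she should look at m/z 201.2. Both her flow choices can favor this acetonitrile adduct, sometimes so strongly that [M+H]⁺ disappears while the total current improves. Flow injection may also have exaggerated the share available at 160.1.

I recommend repeating the tuning with full scans through the column, recording each ion's absolute intensity at several gas and pump settings. Stronger drying deserves a try, but the adduct may survive attempts at declustering. If it remains the larger ion, she should adopt it as the precursor and select fragments of pregabalin itself, since acetonitrile loss alone is less selective. She should then lock the settings and calibrate on area ratios to the labeled standard's adduct. Staying with 160.1 would call for reducing both flows.

The reward could be a severalfold lower quantification limit, around sixfold in the case of tranexamic acid. Whether that transfers to pregabalin is uncertain. She should compare slopes, matrix factors and sample concentrations for both precursors, then confirm accuracy within ±20% and CV at most 20% at her required limit.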